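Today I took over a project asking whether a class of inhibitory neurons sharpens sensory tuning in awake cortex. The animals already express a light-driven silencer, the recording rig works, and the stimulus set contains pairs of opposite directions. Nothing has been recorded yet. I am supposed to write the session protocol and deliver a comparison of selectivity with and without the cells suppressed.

My instinct is to try every power and choose the most complete silencing. But these cells help keep recurrent excitation stable, and suppressing them too hard can kill sensory responses and leave the cortex bursty for good. I could lose the normal circuit while still setting up. Interleaving would not rescue me, because the control trials would come from that same circuit. With little normal recurrent activity left to restrain, the cells might appear to do nothing.

How sure is this? It rests on one lab's unquantified observation, the masking of tuning effects is an inference, and bright light behaves differently in other hands. Power alone also won't tell me how strongly I am silencing. I need a protocol that checks my own preparation.

I will begin by saving spontaneous activity and reference responses before any light reaches the brain. If firing is already sparse and bursty, I will look for bleeding, drilling heat or too many penetrations.

Next I will give short, dim pulses without stimuli and creep upward. At the first clear increase in spontaneous firing, I stop and keep that intensity. I want 100 × (on − off)/off at roughly 25–100%, titrated per animal and matched if we add another cell type.

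Then I will interleave trials, with light starting 500 ms before the stimulus and ending 300 ms after it. These numbers come from auditory work with halorhodopsin, so they may need adjusting. For each condition, I will subtract its own 200 ms prestimulus baseline, clip negatives to zero, and calculate |A − B|/(A + B) from the responses to opposite directions.

I will repeat the light-off measurements after calibration and at the end, comparing rate, burstiness and evoked responses with the originals. A lasting shift means a null tells me little, and I should retry gently in an unexposed animal before considering more power. If the state holds, I expect a partial effect at most, and a null still won't rule out a role.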